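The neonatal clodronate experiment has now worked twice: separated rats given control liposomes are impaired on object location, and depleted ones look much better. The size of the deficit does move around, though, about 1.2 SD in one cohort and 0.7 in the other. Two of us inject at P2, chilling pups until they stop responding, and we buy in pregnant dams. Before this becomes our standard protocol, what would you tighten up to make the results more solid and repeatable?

That spread wouldn't worry me. With around ten animals per group, an effect size has a standard error near 0.5, so 1.2 and 0.7 agree well. Plan around 0.7 or less, which means about 33 independent animals per group for 80% power on the deficit alone, and more for the rearing by treatment interaction your claim rests on.

Before adopting the protocol, include saline and uninjected pups under both rearing conditions once. Even control liposomes can alter newborn microglia, so clodronate might be preventing a deficit that needs separation plus a second challenge. That's unproven, but it would replicate just as well. A similar deficit in all three controls supports separation alone, one only with control liposomes suggests the vehicle, and one in both injected controls only suggests chilling or injection.

Within the procedure, I'd tighten the chilling first, since cold is itself a stressor and your endpoint lets exposure vary. Use a standard time, typically 5 to 8 minutes on ice with a barrier, still confirming no pinch response. Set a maximum, rewarm at 33 to 35 °C, and log cold time and time away from the dam. Have each person inject equal shares of every group from coded tubes, after both checking placement with dye. Resuspend liposomes before each draw, as they settle.

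Shipping adds prenatal stress, so fix the supplier and gestational day at arrival, ideally E14 or earlier, and randomise dams within shipments. Breed in house if deliveries can't be matched. Cull to a standard litter size, split treatments within litters, and include litter and cohort in the analysis.

Finally, confirm hippocampal depletion in spare pups from each cohort and liposome lot, and preset your minimum exploration time.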